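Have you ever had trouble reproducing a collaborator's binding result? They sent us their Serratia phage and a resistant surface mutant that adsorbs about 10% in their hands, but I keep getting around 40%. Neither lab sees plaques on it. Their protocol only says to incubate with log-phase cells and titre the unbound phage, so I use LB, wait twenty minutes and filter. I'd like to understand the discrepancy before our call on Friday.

I don't have bench experience of my own, but this is a common discrepancy, and my best bet is that you're using more cells or a longer incubation. With first-order binding, going from 10% to 40% takes about a fivefold increase in cell density multiplied by time. Five minutes in their lab against your twenty would explain most of it. Both results fit with no plaques, since phage can attach without infecting.

Next I'd suspect phage loss during filtration, which looks like adsorption if you compare against the stock titre. Losing a third on the filter would turn their 10% into your 40%. Calculate against a cell-free blank that has been incubated and filtered identically, and use low-binding PES filters. The third candidate is growth conditions, because Serratia's surface can differ considerably between 30 and 37°C, and salt, calcium and magnesium can affect attachment. Matching their temperature and medium would fix that.

One experiment before Friday should separate the first two. Run the mutant, the sensitive parent and a blank in triplicate, using about 10^8 cells/mL and an MOI of 0.01. Sample at 0, 5, 10 and 20 minutes, diluting immediately 100-fold into cold medium to stop further binding. Filter half of each sample and spin the other half, then titre both, and plate the cultures for viable counts. Loss that grows with time only when cells are present is real binding, while lower titres in filtered than spun blanks point to the membrane.

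Meanwhile, ask them for their cell density, timing, temperature, medium, separation method and raw counts, including what they treat as 100%. Ask whether they dilute before separating, too, as that can release reversibly bound phage that direct filtration counts as adsorbed. An undiluted twenty-minute sample in your run would test this.

If the gap survives matched conditions, test three fresh colonies from their original stock and swap current phage aliquots.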